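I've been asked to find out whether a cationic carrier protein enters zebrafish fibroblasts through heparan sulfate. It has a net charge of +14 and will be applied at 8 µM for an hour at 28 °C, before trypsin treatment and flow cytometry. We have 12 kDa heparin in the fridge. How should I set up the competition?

My competitor can hold several targets at once. When such a molecule is scarce, it may collect its targets into particles, and cells may swallow those more readily than the free protein.

Each chain carries about 55 negative charges, so it should hold roughly four carriers. A casual 10 µg/mL would give 0.83 µM chains, or nearly ten carriers apiece. With a homeodomain at 37 °C, that sort of surplus can raise uptake severalfold, probably by endocytosis of aggregates. If it happened here, I might wrongly dismiss heparan sulfate. For fish cells it's only a suspicion, particularly as low doses inhibit another cationic peptide.

Since heparin could push uptake either way, I'll run 0, 3, 10, 25, 75 and 150 µg/mL before settling on replicates. Sites should match protein near 25, and the competition control proper starts at 75, with sites in threefold excess. I'll check protein alone and low and high doses by light scattering, and dose without spinning. Any enhancing dose gets repeated at 4 °C, against cold protein alone, and separately with a 20-residue heparin fragment. If aggregates are responsible, cold should reverse the boost and the fragment should give none.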